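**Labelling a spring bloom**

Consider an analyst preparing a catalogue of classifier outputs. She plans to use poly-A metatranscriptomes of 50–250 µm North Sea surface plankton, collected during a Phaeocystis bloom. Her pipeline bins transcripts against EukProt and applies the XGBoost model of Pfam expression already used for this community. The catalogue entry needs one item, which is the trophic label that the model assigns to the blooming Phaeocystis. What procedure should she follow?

The ordinary procedure, with one database, answers this question.

A second database becomes necessary when a conclusion could turn on the reference used for binning. In this same plankton, that happens with the dinoflagellates Noctiluca and Tripos, whose calls differ between EukProt and an extended PhyloDB. A seasonal switch in such a species should be reported as a prediction only when both databases produce it and pathway expression fits. Taxa, regions and classifiers that have not been checked also call for the comparison.

The analyst's subject is blooming Phaeocystis, in the region and size fraction where this model calls it heterotrophic with either database. She also asks only for the model's label. A second binning would therefore add nothing to her entry, and she can proceed as follows.

1. Assemble the reads and quantify the transcripts in each sample.
2. Bin the transcripts against EukProt. A cutoff of more than 90% identity is serviceable, though it has not been shown to beat other choices.
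3. Sum expression by Pfam family within the Phaeocystis bin.
4. Retain the families selected for the model, and enter zero for any that are missing.
5. Set aside profiles that express 800 or fewer of those families.
6. Transform the remaining profiles with the scaler fitted during training, and run the classifier.
7. Take the majority call for each month of the bloom.

The wording of the entry should match the question. Blooming Phaeocystis expresses photosynthesis and carbon fixation transcripts even while it receives the heterotrophic label, so the label is no demonstration that it feeds. A project about its actual nutrition would have to weigh that conflict and measure feeding. A catalogue of outputs needs only to say what the model returns and how it was run.

The analyst should therefore run her EukProt pipeline once and enter the result as the classifier's label, together with the database and settings.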